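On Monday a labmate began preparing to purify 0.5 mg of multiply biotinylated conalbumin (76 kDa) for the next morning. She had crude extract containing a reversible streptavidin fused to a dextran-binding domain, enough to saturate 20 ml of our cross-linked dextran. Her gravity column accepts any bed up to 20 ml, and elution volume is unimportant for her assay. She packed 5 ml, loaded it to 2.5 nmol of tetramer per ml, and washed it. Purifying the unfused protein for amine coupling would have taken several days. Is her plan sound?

Her plan is sound. A fusion resin becomes a poor choice when bed volume is restricted, because its low ligand density can outweigh its better binding per molecule and leave about half the capacity of densely coupled agarose. Her column takes up to 20 ml, however, and she has ample extract. What she lacks is time, and the fusion is purified and immobilized in one step.

The ordinary sizing calculation confirms her bed. Multiplying 2.5 nmol/ml by two usable sites, an efficiency of 0.75 and 76 kDa, then dividing by 1,000, gives about 0.29 mg/ml. This uses her actual loading, so it needs no further correction for partial saturation. Five millilitres should hold about 1.4 mg, or 1.1 mg at 80% loading, which is more than twice her sample.

She should apply the protein, allow 30 minutes of contact, wash and elute with biotin as planned. The assumed efficiency is only a starting value, so she should assay the flow-through and eluate as usual. There is no reason to switch resins.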